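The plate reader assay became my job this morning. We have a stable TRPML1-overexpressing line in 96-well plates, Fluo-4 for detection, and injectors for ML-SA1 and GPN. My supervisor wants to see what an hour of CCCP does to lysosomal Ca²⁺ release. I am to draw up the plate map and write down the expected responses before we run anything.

My first thought is that leaking lysosomes should give weaker signals in every treated well. But that treats both injections as measures of capacity. Only GPN approximates that. ML-SA1 peak height depends on the speed of efflux against clearance, and ROS-sensitized channels can deliver faster efflux from a partly drained compartment. Having extra channels does not rule this out. I will predict GPN down and ML-SA1 up, a pairing that would point to continuous TRPML1 activity.

The plate therefore needs room for a rise. I will titrate ML-SA1 first and choose a dose well below the plateau, with neither dye nor detector saturated. Each probe gets its own CCCP and vehicle wells, switched to Ca²⁺-free buffer with 1 mM EGTA just before reading. Sampling must be quick enough to catch the peak. For each probe, I will divide the treated rise above baseline by the vehicle rise.

I cannot predict the size on this instrument. If both ratios fall, I will try shorter pretreatment, since badly depleted stores could hide sensitized gating.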